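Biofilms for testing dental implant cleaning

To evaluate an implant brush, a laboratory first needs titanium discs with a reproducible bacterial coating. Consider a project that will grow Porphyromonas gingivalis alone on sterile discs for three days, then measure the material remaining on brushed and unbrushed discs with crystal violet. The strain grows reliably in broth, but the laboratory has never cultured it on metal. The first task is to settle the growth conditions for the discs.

The starting density deserves attention first. Generous seeding helps a slow anaerobe get going in broth, but a cleaning test needs attached biomass. On treated plastic, P. gingivalis establishes well from an A600 of 0.01 despite daily feeding, whereas heavier inocula can produce less biofilm or none. This trend rests on limited, unquantified observation, and its cause is unknown. Titanium may behave differently, so treat 0.01 as a starting point and test on both sides of it.

1. Pre-reduce brain heart infusion supplemented with hemin and menadione for at least 48 hours.
2. Grow three independent anaerobic cultures for 48 hours. Wash each once in PBS, resuspend it in the reduced medium and measure its A600.
3. Prepare each culture at 0.003, 0.01, 0.03, 0.1 and 0.3. Multiply the target density by the final volume and divide by the stock density to find the stock volume. Thus, 10 mL at 0.01 contains 0.1 mL of a stock reading 1.0.
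4. Cover the discs with equal volumes of these suspensions, and include discs in medium alone.
5. Incubate anaerobically without shaking for 72 hours, renewing roughly three-quarters of the liquid daily. Note which wells become turbid.
6. Rinse each disc once, gently, in PBS and move it to a clean well. Stain with crystal violet, wash away free dye, extract the bound dye and read its absorbance. Subtract the medium-only value.
7. Select the density that consistently retains the most stain. Cross-check parallel discs by species-specific qPCR, which includes DNA from dead cells and the matrix.

A bare disc in turbid medium points to failed attachment, and the first response should be to seed fewer cells. A bare disc in clear medium calls for checks on viability and oxygen exclusion. Repeat the series whenever the surface finish, strain, medium or growth period changes.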